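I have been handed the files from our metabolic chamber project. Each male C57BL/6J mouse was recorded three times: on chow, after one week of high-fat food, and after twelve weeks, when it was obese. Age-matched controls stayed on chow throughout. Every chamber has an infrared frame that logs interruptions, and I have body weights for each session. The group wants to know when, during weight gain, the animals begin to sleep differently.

My first thought is to call every gap of at least 40 seconds sleep. That works reasonably at the lean baseline, but I need it to work equally well at week twelve. Using each mouse as its own control will not cancel an error that changes as the mouse fattens.

Obese mice sleep roughly one to two extra hours a day by EEG, notably in the dark, and beam scoring can erase that excess even when counts clearly fall. I could end up reporting that sleep never changed. Cutoffs of 20, 30 or 50 seconds fail too, so agreement among them would prove nothing. Week one is also doubtful, because a new diet can increase sleep without a matching drop in movement.

From these files, then, I will total counts per mouse and session, by light phase and in two-hour bins. I will label them locomotor activity and state that they cannot establish whether sleep changed.

The actual question needs a new recording.

1. I will request EEG/EMG at all three stages in both groups, using telemetry with video tracking if we also want movement.
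2. I will check that weight gain stays normal, since tethers combined with sparse bedding and no nesting material can prevent it.
3. If we want a proxy later, I will record it alongside EEG in each group, session and phase. Each mouse's bias is proxy sleep minus EEG sleep. Mean high-fat bias minus mean control bias must be small relative to the expected effect. Any tuned cutoff gets tested on other mice.
4. I will regress sleep and activity separately on both current weight and percentage weight change, allowing for repeated measurements.

The evidence is limited to males of this strain and offers no correction factor. Only simultaneous EEG can tell me how large the error is in our chambers.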